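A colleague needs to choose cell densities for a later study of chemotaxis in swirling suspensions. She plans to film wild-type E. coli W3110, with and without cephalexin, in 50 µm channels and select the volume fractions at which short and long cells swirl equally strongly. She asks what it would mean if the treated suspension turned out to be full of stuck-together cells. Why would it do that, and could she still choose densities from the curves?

She should not use curves from clumped samples, because the chosen densities would compensate for adhesion as well as length. Heavy clumping after cephalexin is a recognised practical problem in this strain. Its mechanism has not been pinned down. Antigen 43, which causes ordinary W3110 aggregation, is one candidate, alongside envelope changes and a little lysis. The clumps themselves cannot tell her which applies.

I would build both curves with Δflu, which lacks that adhesin. It has given workable suspensions, though treated mutant and parent have not been scored together for clumping. She should wash both preparations identically, match them at the top of her volume fraction range, and watch for stable clusters for as long as the chemotaxis assay will run. Brief swirls do not count, and normal swimming does not excuse the check. If clusters persist, she should try removing debris or elongating without cephalexin.

At this height, mutant cells of twice the length develop collective motion more slowly as volume fraction rises. She should choose her densities from the dispersed mutant curves and use that strain in the later study.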